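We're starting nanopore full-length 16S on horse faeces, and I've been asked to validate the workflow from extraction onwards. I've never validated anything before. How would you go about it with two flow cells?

Use the first flow cell to test accuracy and repeatability, and the second to repeat the finished protocol independently. Write down pass criteria first, such as all mock bacteria detected, most within twofold of expected 16S proportions, replicate genus-level Bray-Curtis below 0.15, and blanks below 1% of typical sample reads.

With the 24 barcode 16S kit, I would run:

- Two extractions each of two whole cell mocks from different suppliers, to test lysis. One product alone can mislead by missing its stated composition even with sound extraction.
- Two PCRs of a matching DNA mock, to isolate downstream bias.
- Five horses in triplicate, to measure repeatability.
- Two extraction blanks and one PCR blank, to reveal contamination.

Homogenise the faeces and freeze enough aliquots for both runs at minus 80 °C. Extract about 200 mg with a bead beating kit such as PowerFecal Pro, using less if fibre absorbs the buffer. Start with 10 ng DNA and 25 cycles, diluting tenfold if PCR is inhibited.

Aim for 50,000 reads per sample, use super accuracy basecalling, retain roughly 1,300 to 1,700 bases and classify with Emu. Report mainly genera or families, since many equine species lack references.

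If the DNA mock is skewed, check primers and database. If it passes but both cell mocks fail, adjust beating. If just one fails, try another extraction method, and if the same severe skew persists, report it and validate against the other mock. Then repeat from extraction on another day with barcodes reassigned. Stop each run at sufficient depth and wash the flow cell, leaving capacity for a retry.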